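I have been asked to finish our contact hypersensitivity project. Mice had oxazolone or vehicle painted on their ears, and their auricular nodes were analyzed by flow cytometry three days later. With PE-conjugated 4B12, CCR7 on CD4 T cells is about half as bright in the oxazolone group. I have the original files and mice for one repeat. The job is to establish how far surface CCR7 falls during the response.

First I need to know whether it falls at all. Inflamed nodes may contain more CCL19, which interferes with 4B12 when it sits on the receptor. Occupied CCR7 and missing CCR7 would look alike in these files, and a straight repeat would preserve the ambiguity. I need to stain each mouse's cells with and without ligand removal.

Support for this comes from one model, and other labs have mixed results, so I'll check it here. I'll load control cells with CCL19 on ice, confirm that they dim, and try 15, 30 and 60 seconds in ice-cold 0.2 M acetic acid with 0.5 M NaCl. I want the shortest exposure that brings staining back while preserving viability, lineage markers and CCR7 on unloaded cells.

On harvest day, everything stays cold. A warm rest would allow both ligand release and receptor recycling, and I couldn't tell which had raised the signal. I'll split every suspension, vehicle mice included, into acid and mock aliquots. After the timed exposure, I'll immediately add excess cold buffered medium and wash twice. All aliquots then get the same antibodies and viability dye, on ice if the signal allows, and each gets a fluorescence-minus-one control.

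Within matched CD4 subsets, I'll take S as median fluorescence minus background. Each mouse's rough masked fraction is 1 − S(mock)/S(acid). I'll report both signals and test whether washing changes the oxazolone–vehicle difference, since that determines the conclusion.

If oxazolone cells climb to the washed vehicle level, I'll write "reduced staining consistent with receptor occupancy." If the groups meet because vehicle cells fade, I'll suspect damage. Any remaining gap needs permeabilized staining and mRNA, because acid cannot expose internalized receptor and several mechanisms could coexist.

To confirm the cause, I'll save tissue for CCL19 measurement. I'll also count T cells in nodes and ears before saying anything about retention.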